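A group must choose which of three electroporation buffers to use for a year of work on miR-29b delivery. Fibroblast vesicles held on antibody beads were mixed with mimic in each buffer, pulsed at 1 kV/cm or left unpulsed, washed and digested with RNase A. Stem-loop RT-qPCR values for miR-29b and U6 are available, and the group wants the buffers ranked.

Start from what reaches the PCR tube. Each pulsed sample contains loaded mimic, L, plus bead-adsorbed mimic that escaped cleanup, B. Its unpulsed partner contains essentially B.

Template quantity is proportional to E^(−Ct), where E is the amplification factor per cycle. Taking ΔCt as unpulsed minus pulsed gives:

Enrichment = E_mimic^ΔCt_mimic / E_U6^ΔCt_U6 ≈ 1 + L/B.

When B dominates, every buffer scores near one. If B differs between buffers, the ranking may reflect adsorption. Extra RNase barely helps, and extra washes lose vesicles, so B has to be prevented.

Repeat the experiment, giving the vesicle-bearing beads 5 minutes at room temperature with 25 µg/mL poly(A) RNA before they meet the mimic. Leave the carrier in. Run each buffer at 0, 1 and 3 kV/cm, since the highest field can increase L, and store all samples alike.

Support for these settings is limited to one cell line, bead and cargo. Rank the buffers only after seeing that unpulsed signal falls with blocking and enrichment climbs with field.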